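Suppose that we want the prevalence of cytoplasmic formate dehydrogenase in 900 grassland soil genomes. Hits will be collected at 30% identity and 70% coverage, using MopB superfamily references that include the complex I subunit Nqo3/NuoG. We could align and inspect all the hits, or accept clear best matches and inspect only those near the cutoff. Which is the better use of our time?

The second option takes overall resemblance as evidence of a function that hangs on one residue. A similarity score sums over hundreds of positions, so a relative that has kept the fold but lost its cofactor pays almost no penalty. It can rank comfortably among the real enzymes.

NuoG is such a relative. It shares the MopB fold and N-terminal iron-sulfur domains of NAD-dependent formate dehydrogenases, but lacks the metal ligand. Even with NuoG among the references, a substantial share of the hits assigned to the enzyme can be this subunit. Since complex I is common in soil aerobes, we would risk crediting many genomes with a capacity they lack.

Take the first option. Align every candidate, whatever its score, with characterized catalytic and cofactor-less references. Locate the metal-ligand column from an enzyme of known structure, keeping it distinct from the iron-sulfur cysteines. Retain sequences with cysteine or selenocysteine there, exclude well-aligned ones with neither, and mark fragments and ambiguous alignments as unresolved. Then divide the number of genomes with at least one retained sequence by 900, and report prevalence with and without the unresolved candidates.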